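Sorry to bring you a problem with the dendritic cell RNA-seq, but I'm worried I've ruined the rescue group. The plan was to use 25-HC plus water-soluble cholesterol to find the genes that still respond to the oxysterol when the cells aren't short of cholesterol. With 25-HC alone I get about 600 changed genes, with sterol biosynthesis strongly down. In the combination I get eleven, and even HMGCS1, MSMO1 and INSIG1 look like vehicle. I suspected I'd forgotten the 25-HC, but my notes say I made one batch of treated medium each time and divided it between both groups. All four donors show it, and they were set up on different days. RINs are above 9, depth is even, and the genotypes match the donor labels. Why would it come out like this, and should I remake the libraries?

Don't remake the libraries. Most likely you did add the 25-HC, but the cholesterol preparation counteracted it. Although either sterol can suppress SREBP2, soluble cholesterol added with 25-HC can restore its target genes. The reason is uncertain, but one candidate is the carrier. Water-soluble cholesterol is typically about 95% methyl-β-cyclodextrin by weight, which can bind 25-HC and hold it in the medium.

The sterol genes are the clue. A rescue that bypassed the block should leave HMGCS1, MSMO1 and INSIG1 low. Vehicle levels suggest the block itself was lifted, so this group can't distinguish cholesterol supply from resumed synthesis or neutralised 25-HC. Your shared medium and four separate days make a pipetting slip very unlikely.

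I'd proceed in this order:

1. Look at the LXR targets ABCA1, ABCG1 and MYLIP in your existing data. If they rise with 25-HC alone but not in the combination, that supports general neutralisation, such as by sequestration. Check the sample sheet too, since genotypes wouldn't reveal vehicle samples being used twice.

2. Run a qPCR pilot for both sets of genes on one or two donors with vehicle, 25-HC, the complex alone, the combination, and 25-HC plus matched empty cyclodextrin. Include cyclodextrin alone, because it extracts cholesterol and can raise sterol genes itself. Losing the 25-HC response with empty carrier would support sequestration. Check also that your dose refers to cholesterol rather than total powder.

3. In the same pilot, try separating the treatments. Load with about 10 to 20 µg/mL cholesterol as the complex for one to two hours, wash twice, then add 25-HC. For long treatments, where that load may run out, try low-endotoxin LDL at 25 to 50 µg protein/mL, although it can also bind some oxysterol and its uptake falls as LDLR drops.

4. Sequence again only when filipin or a cholesterol assay confirms loading, the sterol genes stay low in the combination, and 25-HC still induces its LXR targets above cholesterol alone. Repeat vehicle, 25-HC, cholesterol and the combination together so that batch doesn't confound the comparison.

I wouldn't interpret the eleven genes as cholesterol-independent targets, or the rest as responses to cholesterol shortage, but your comparison of 25-HC with vehicle stands, and you can analyse those 600 genes now.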